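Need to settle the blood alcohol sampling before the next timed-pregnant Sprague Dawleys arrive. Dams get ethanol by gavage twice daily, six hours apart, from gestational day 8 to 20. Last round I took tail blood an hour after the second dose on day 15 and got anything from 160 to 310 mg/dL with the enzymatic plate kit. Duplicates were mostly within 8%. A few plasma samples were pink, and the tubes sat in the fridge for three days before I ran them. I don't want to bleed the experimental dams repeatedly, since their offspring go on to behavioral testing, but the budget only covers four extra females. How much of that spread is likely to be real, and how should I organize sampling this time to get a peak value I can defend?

Much of that spread is probably real, since 8% duplicate error can't explain a twofold range. Absorption varies with stomach contents, so one hour may also miss the peak. Hemolysis can distort the reading, while three refrigerated days matter little if tubes were well sealed.

1. Use the four extras as pregnant sampling dams, dosed identically from day 8, with daily weights and fixed feeding and dosing times.
2. On day 15, sample just before the second dose and at 30, 60, 90, 120 and 180 minutes. Take 30 to 50 µL each time, within your approved limits, and repeat on day 20.
3. Warm the tail and collect into heparinized capillaries without milking, which causes hemolysis. Switch to the saphenous vein if flow is poor.
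4. Spin promptly and assay that day, or freeze at minus 80°C in small, tightly capped tubes. Dilute into the kit's range and include a spiked plasma control. If recovery is poor, use headspace gas chromatography.
5. Report the mean and range of individual peaks, with their timing.

If possible, start the extras a few days ahead. You can then take one sample per experimental dam at the measured peak, bleeding controls equally, which also covers you if an extra isn't pregnant.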